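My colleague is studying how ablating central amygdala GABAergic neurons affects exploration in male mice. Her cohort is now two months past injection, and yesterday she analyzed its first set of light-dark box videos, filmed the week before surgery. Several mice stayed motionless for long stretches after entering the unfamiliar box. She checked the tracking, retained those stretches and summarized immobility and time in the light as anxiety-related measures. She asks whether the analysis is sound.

Her analysis can stand. Stillness becomes ambiguous after weeks without central amygdala inhibitory neurons, because mice can develop epilepsy and a new environment may set off seizures. Video-EEG during testing is then needed to distinguish freezing from ictal or postictal arrest.

These videos, however, were filmed before surgery, when the neurons were intact. The later ablation cannot have caused those pauses. She was right to keep them after checking the tracking, and she can report both measures as ordinary baseline behavior.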